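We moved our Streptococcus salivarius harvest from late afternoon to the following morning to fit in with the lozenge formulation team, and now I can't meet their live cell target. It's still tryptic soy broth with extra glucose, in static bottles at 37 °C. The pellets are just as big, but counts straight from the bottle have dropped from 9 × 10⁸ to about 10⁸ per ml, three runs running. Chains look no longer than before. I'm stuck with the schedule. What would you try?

I'd delay the start so that the culture is the same age at the morning harvest as it used to be in the afternoon. With unchanged pellets and chains, the likeliest explanation is that the cells grow fully, then die overnight in their own lactic acid. A morning pH around 4.5 would support that.

Inoculate as late as you can. A hundredfold smaller inoculum buys only about seven doublings, perhaps three to five hours, so you may also need to drop to 30 °C. Alternatively, hold inoculated bottles chilled in a programmable incubator that warms overnight, allowing for the time large bottles take to heat.

The other fix is to limit the acid. Omit the extra glucose, since standard TSB already has 2.5 g/l, and add 50 to 100 mM phosphate at pH 7, sterilised separately. If yield falls, bring total glucose up to 5 g/l. A more alkaline start also neutralises some acid, so the best starting pH for morning survival may be well above the growth optimum. Your strain may not tolerate that, so test small bottles of the lower-glucose broth at pH 8.0 and 8.5, adjusted with sterile NaOH after autoclaving.

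In one night, you can compare your current conditions, a late and cooler start, the buffered medium, and both changes together, with the alkaline bottles alongside. Check morning pH and choose on CFU per ml, then check that the winner survives lozenge processing.

If none reaches target, harvest in the afternoon and hold the cells at 4 °C in neutral buffer or the formulation protectant, counting before and after to confirm that they keep overnight.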